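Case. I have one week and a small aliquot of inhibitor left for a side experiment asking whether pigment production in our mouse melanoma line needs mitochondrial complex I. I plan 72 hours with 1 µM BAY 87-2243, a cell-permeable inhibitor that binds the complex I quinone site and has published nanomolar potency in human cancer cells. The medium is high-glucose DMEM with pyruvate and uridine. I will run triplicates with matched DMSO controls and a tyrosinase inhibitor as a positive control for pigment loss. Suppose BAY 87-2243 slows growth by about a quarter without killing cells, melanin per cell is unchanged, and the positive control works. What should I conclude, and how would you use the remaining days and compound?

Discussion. The tempting reading is that pigment doesn't need complex I, so let's see what has to hold for that. Old melanin could mask a fall in synthesis, but your tyrosinase inhibitor shows that a loss is detectable in this window. Slower growth could concentrate pigment per cell and hide a modest decrease, though a quarter less growth is unlikely to conceal a collapse. Pyruvate and uridine help cells cope without respiration, which limits the conclusion to this medium but still leaves a meaningful question.

What remains is whether complex I was inhibited at all. The nanomolar potency comes from human cells, and yours are mouse. A micromolar dose only looks like a large excess if the affinity carries over. The quinone site is partly built from mitochondrially encoded subunits that vary between species, and a few residues can greatly change inhibitor binding. I have some recollection that this compound is weaker against rodent complex I, but I wouldn't treat that as established for your line.

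Does the growth effect settle it? I don't think so. Full inhibition in this supportive medium could slow growth by a quarter, but so could partial inhibition or an unrelated target. The positive control can't separate these, because it tests only the pigment readout. Repeating the pigment experiment would spend your compound and keep the same ambiguity.

I would therefore use the aliquot to measure oxygen consumption in your mouse cells, in the same medium, comparing DMSO, 1 µM BAY 87-2243 and a saturating dose of rotenone, which is known to inhibit mouse complex I. Do that on day one, and again after 72 hours of exposure. If BAY lowers respiration to the rotenone floor at both times, you can reasonably say that pigment is largely maintained without complex I activity in this medium. If substantial rotenone-sensitive respiration remains on day one, use the remaining days to run the pigment assay with the lowest rotenone dose that fully blocks it.

For now, conclude only that this treatment left melanin per cell unchanged. Weak inhibition in mouse cells is a serious enough risk that the complex I question stays open.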